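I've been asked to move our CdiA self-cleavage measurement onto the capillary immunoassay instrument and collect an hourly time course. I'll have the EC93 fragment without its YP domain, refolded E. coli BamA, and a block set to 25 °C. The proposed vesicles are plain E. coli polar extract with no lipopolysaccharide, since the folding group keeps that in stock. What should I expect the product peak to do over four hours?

It may never appear. Extract supports barrel folding, yet it can leave CdiA cleavage undetectable with perfectly good proteins, for reasons still unknown. Changing the detector does nothing to the reaction in the tube. In DMPC (14:0 phosphatidylcholine), cleavage is efficient and can pass 70% by four hours. Vesicles without BamA can give around 10%, so I need to measure that baseline on this instrument too. I'll reconstitute BamA in DMPC, hold it at a steady 25 °C, and sample matched empty liposomes at every time point.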